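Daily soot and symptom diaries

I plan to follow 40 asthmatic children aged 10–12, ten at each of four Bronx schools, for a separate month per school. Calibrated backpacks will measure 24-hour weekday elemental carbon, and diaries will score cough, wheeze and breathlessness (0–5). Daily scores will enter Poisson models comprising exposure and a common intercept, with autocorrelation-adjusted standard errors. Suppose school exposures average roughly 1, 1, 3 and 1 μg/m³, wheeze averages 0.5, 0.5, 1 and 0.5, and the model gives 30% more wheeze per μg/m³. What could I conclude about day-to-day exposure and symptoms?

The common intercept lets differences between schools enter the exposure slope. One school has 2 μg/m³ more carbon and twice the wheeze, which alone implies roughly 40% more wheeze per μg/m³. That could produce your entire 30% estimate even if no child wheezed more on sootier days. That school also has different children and a different month, so asthma severity, pollen or colds could explain its excess. Adjusting standard errors for autocorrelation does not remove this confounding.

You cannot yet conclude anything about day-to-day effects. Refit with a fixed intercept for each child, or separate each child's mean exposure from their daily deviations, and interpret the within-child slope.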